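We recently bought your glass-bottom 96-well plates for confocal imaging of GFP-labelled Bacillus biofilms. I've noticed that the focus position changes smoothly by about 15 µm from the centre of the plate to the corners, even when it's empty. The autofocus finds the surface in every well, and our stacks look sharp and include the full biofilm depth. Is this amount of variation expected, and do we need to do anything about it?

Yes, a smooth change of about 15 µm across a glass-bottom 96-well plate is normal, and you don't need to correct it. It usually reflects slight bowing of the plate and how it sits in the holder. Seeing it in an empty plate shows that it is unrelated to your biofilms, and your autofocus is already compensating.

Keep autofocusing in each well and define stacks relative to the detected surface, with a margin of around 3 to 5 µm below the glass surface and 5 to 10 µm above the tallest biofilm. Measure thickness from the local surface too, so that the plate's shape doesn't enter your results. For timelapses, let the plate settle at imaging temperature for about 30 minutes, since warming can shift the focus.

If autofocus ever starts missing wells or stacks become clipped, reseat the plate, check that the underside and holder are clean, and widen the search range. Otherwise, carry on imaging as you are.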